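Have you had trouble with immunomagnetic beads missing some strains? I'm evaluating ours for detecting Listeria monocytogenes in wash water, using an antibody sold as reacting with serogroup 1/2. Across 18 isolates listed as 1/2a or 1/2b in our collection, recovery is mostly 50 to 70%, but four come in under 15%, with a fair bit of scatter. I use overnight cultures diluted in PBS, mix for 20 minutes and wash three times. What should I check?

Strain-dependent capture is a recognised problem with these beads, and my first suspicion is that your four don't display the antigen well. Check how they were typed. PCR groups 3a with 1/2a and 3b with 1/2b, and serogroup 3 lacks the wall teichoic acid rhamnose characteristic of 1/2. A PCR "1/2b" can also occasionally be a 4b strain, such as ST782, that lacks the distinguishing marker, so repeating the PCR won't settle it. Old records can also be wrong. Restreak the four and try slide agglutination with O antisera (factor I in particular, plus V/VI for serogroup 4), alongside two good performers.

Next is expression. Ask the supplier what the antibody binds, because flagella are made at 20 to 30 °C and largely switched off at 37 °C, and other surface proteins vary with medium and growth phase. Compare cultures grown at 25 and 37 °C in the same broth.

The scatter also raises the possibility of weak binding with losses during washing, or clumping, since a bead aggregate carrying many cells gives one colony. Look under the microscope, add 0.05% Tween 20 to the PBS, and vortex well before plating.

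The quickest way to separate these is to count every fraction. Run the four and two good strains in triplicate at about 10,000 CFU/mL, plating the input, unbound supernatant, washes and beads on nonselective agar. Aim for 30 to 300 colonies per plate, as low counts alone cause scatter, and include uncoated beads for background.

If the cells stay in the supernatant, binding is poor, so try twice the beads and 40 minutes of mixing. No improvement points to the antigen. If they appear in the washes, use two gentler washes and three minutes on the magnet. If the totals fall well short of the input, suspect aggregation or sticking to the tube.

If confirmed 1/2 strains still fail, report that as an inclusivity gap and switch to a broader antibody or filtration with enrichment. You'll need one of those for general detection anyway, since a 1/2 antibody should miss 4b. Finally, repeat in real wash water with the sanitiser neutralised.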